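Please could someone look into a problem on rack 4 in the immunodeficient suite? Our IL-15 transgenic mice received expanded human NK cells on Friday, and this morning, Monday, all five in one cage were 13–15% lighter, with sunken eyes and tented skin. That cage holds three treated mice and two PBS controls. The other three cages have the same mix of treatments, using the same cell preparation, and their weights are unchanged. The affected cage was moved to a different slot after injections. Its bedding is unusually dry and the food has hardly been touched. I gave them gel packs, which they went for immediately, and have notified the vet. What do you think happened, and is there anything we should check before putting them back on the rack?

This looks like dehydration because the cage lost access to water, most likely when it was moved on Friday. The PBS controls are affected while treated mice elsewhere are well, which effectively rules out the NK cells. Dry bedding means little urine, and thirsty mice stop eating.

Gel packs were the right call. Ask the vet to see them this morning, as they will probably need warmed subcutaneous saline, typically 0.5 to 1 ml each. Provide a tested bottle, moistened food on the floor and gentle warmth, and check their weights against your protocol's limit now.

Before they go back, check the following:

1. Look at how the cage was docked, as one that is not pushed fully home may not engage the water valve.
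2. Press the valve pin and confirm that water flows. A previously unused slot may have a stuck or missing valve, or trapped air, so flush or replace it.
3. If you use bottles or pouches, check the level, seating and flow. A full bottle can still be blocked or airlocked.
4. Test neighbouring slots and any other cages moved on Friday, and confirm the slot's airflow.

Return them to a slot you have tested, watch them drink, and keep the suspect slot out of use until it is fixed. Weigh them this afternoon and then daily. They should be brighter within hours and regain most of the weight in one to two days. If they don't, or the water supply proves sound, have the vet investigate other causes, including infection. Any mouse that is cold, unresponsive or not drinking needs attention immediately.

Report this as a welfare incident, including how it was missed over the weekend, and flag all five in the study records because dehydration could affect their blood counts and engraftment. A water check after every cage move, with a weight the next day, should prevent a repeat.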